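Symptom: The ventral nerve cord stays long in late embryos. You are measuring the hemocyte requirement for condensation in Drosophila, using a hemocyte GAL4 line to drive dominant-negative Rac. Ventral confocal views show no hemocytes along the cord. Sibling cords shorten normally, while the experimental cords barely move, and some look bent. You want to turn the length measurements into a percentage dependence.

Likely cause: The missing hemocytes are stuck in the head and are still releasing collagen IV. This condition is more harmful than having no hemocytes, bringing a stronger condensation block, gut herniation, and cords that bend or appear severed. A percentage from this cross will be inflated.

Remedy:

1. Replace the cross with one that eliminates hemocytes. Use a serpent allele that stops them from forming, or early hid expression that you have validated.
2. Inspect stained embryos from head to tail at stages 13–14 and at a later stage. An empty cord alone proves nothing about removal. Where possible, check that collagen IV has not built up anteriorly.
3. Report how often guts herniate and cords kink or break, and keep those embryos in a separate analysis.
4. Film from stage 15 alongside age-matched siblings. Find S = (starting length − ending length)/starting length, and report 100 × [1 − S(depleted)/S(control)].

Confirming the cause: This explanation has limited supporting data. Test it by adding dominant-negative collagen IV to the Rac cross while keeping UAS transgene numbers equal. Expect only partial relief, as collagen may not account for everything.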